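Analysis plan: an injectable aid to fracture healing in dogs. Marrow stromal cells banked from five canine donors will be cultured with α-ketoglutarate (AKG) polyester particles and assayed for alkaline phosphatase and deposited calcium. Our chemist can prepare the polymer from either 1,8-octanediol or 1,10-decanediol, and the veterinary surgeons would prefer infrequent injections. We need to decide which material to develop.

Tolerability in canine cells will decide the diol, ahead of durability. Engulfed particles release diol along with AKG, and decanediol versions can suppress differentiation and heighten macrophage inflammation. Our lead will therefore be octanediol, which tends to give osteogenic particles, reacted 1:1 with AKG under vacuum at 120 °C for 36 hours.

Because the ranking may differ in dogs, we will test both free diols and both finished particles within each donor. Both bone markers must exceed untreated, diol-only and size-matched PLGA values. Macrophages will be checked with and without lipopolysaccharide.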